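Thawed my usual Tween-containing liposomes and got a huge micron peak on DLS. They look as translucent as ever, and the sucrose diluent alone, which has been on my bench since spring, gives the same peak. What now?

Throw out the diluent and remeasure in a fresh batch. It gives the peak by itself, so your liposomes are very probably fine, and their unchanged appearance supports that. Sucrose left on a bench for months readily grows bacteria or yeast, which appear in the micron range well before the solution looks cloudy. Filtering the old bottle won't rescue it, because endotoxin and other microbial products pass through.

Make the same recipe so that the osmolality matches, and pass it through a 0.2 µm filter, discarding the first millilitre. Run it alone in a new cuvette. You should see a low, steady count rate with no reproducible micron peak. A small signal around 1 nm is sucrose itself, and a weak one at 100 to 200 nm can come from impurities in the sugar.

Then dilute some liposomes that haven't touched the old bottle, let them equilibrate for a few minutes and take three readings. Use the viscosity and refractive index of the sucrose solution, since 10% sucrose is about 30% more viscous than water. If size and PDI match your usual values, carry on with your experiment.

If the fresh blank still shows the peak, look for dust or bubbles by running filtered water in another cuvette with clean tips. If the blank is clean and only the liposomes show it, thaw a second aliquot and compare, as real aggregation would then be worth considering. Don't filter the sample for that check, because you would remove the evidence.

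Discard any working dilutions made from the old bottle, and repeat any cell experiments that used them. If it also went into this batch before freezing, make a new batch for biological work. From now on, keep sterile-filtered diluent in small dated aliquots in the fridge or freezer, and run a blank at the start of each DLS session.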